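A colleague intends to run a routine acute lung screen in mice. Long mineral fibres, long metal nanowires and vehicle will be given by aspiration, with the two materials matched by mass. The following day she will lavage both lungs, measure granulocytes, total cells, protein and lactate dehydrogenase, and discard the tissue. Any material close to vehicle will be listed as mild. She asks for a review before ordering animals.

The step to change is discarding the tissue. All four measurements come from the wash, and all four can miss lesions. A day after equal masses, long amosite asbestos damages mouse lung more than long silver nanowires do, but its granulocyte count can be lower and can even fail to stand clear of vehicle. Lavage collects free airspace cells, so interstitial thickening and infiltrates around bronchioles and vessels go unrecorded. If her materials behave like that pair, her rule could list the more damaging one as mild.

She should start with well-replicated groups that include vehicle and a long-fibre control. Doses should be given by number too, since equal masses can hold very different numbers of fibres. For uniform wires, she can divide the mass by density × π × diameter² × length / 4.

In each mouse she should lavage only one lung, recording fluid recovery, and fix the other for blind lesion scoring. Both lungs should be stained for neutrophils. If a low count comes from cells failing to wash out, a larger share should remain in the washed lung with that fibre. If the count is faithful and the damage is of another kind, neutrophils should be scarce even on the unwashed side.

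Where the two orders agree, lavage is sufficient. Where they differ, the first thing to try is showing both rankings and leaving disputed pairs open. She could collect them from separate, identically dosed mice. One set is lavaged three times with 800 μl of ice-cold sterile saline. The unwashed lungs of the other are instilled with 10% formalin, fixed for 4 hours and embedded in paraffin, and 4 μm sections of every lobe are stained with haematoxylin and eosin.

I recommend running the split-lung check before ordering that second set, and withholding the word mild until the sections have been read.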